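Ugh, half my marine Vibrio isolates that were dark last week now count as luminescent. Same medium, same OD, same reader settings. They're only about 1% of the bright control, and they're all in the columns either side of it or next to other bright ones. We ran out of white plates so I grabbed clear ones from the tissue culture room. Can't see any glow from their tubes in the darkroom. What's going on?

This is almost certainly light leaking between wells in the clear plates. Clear plastic carries light from bright wells into their neighbours, and a signal of about 1%, only beside bright wells, from cultures that look dark in tubes fits that very well.

To confirm it, read a clear plate with one bright culture surrounded by sterile medium, and put a few suspect isolates in the far corner. The neighbouring blanks should appear to glow while the suspects drop to about background. If you still have today's plate, simply remove the bright cultures, rinse those wells and read it again.

Set aside the new positive calls and repeat in solid white plates with opaque bottoms. Black plates also work well for bright Vibrio, although the counts will be lower and you'll need a new cutoff. If you're stuck with clear ones, read the dark and doubtful isolates on their own plate, with the bright control read separately. I wouldn't try subtracting the leak, as it varies with each well's neighbours.

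Any isolate that stays above background on its own could be a real dim producer, since the reader is more sensitive than your eyes. Even in white plates, it's worth leaving empty wells around the brightest strains.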